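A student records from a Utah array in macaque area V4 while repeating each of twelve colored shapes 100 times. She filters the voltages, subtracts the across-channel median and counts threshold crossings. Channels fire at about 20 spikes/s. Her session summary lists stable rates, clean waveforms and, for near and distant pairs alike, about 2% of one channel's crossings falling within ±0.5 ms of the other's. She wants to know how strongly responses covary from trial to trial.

**1. How do these counts arise, and when can their correlations mislead?**

A crossing is logged whenever nearby spikes and background voltage together carry an electrode past threshold. The median removes only what is common to the whole array. Background shared by a subset of electrodes can survive and trigger them together, even 400 μm apart, inflating correlations while waveforms look normal.

The sign is a widespread excess of submillisecond coincidences. The remedy then is to whiten the continuous voltages across channels before thresholding, using a covariance estimated with spikes removed. Evidence on how often this is needed is thin, so each recording should be judged by its own coincidences.

**2. Does her recording have this problem?**

It does not. The fraction expected to coincide by chance is roughly the other channel's rate times the window width. Here that is 20 spikes/s × 0.001 s = 2%, which is what her summary shows at both short and long distances. If shared background were triggering many events, the fraction would be well above this. Whitening would probably add little, and she can keep her existing crossings.

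**3. How should she calculate the correlations?**

She should use the ordinary procedure. First, she counts each channel's crossings in the same response window on every trial. Second, within each shape, she subtracts the channel's mean count and divides by its standard deviation, so that similar stimulus preferences do not pass for shared variability. Third, she pools these standardized counts across shapes and computes the Pearson correlation for each pair, r = cov(a, b)/(SD(a) × SD(b)). Finally, she reports the mean and plots r against electrode separation, giving the firing rates and counting window alongside.

She can read the result as neural covariation. She should describe it as multiunit, because pooling several neurons per electrode can give higher correlations than single neurons would.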